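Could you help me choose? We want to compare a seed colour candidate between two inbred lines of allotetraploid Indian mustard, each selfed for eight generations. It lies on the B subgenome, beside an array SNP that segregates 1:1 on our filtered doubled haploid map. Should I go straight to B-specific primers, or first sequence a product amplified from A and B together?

Residual heterozygosity is unlikely to muddle your traces after eight generations of selfing. The weaker link is trusting a hybridisation signal when the genome holds a second, similar template. With the intended one gone, the other can probably stand in and pass for an allele.

Clean markers can conceal a lost segment in oilseed rape. In mustard I only suspect it, but your A copy could likewise cover for a missing B copy. Specific primers would then leave an empty lane, easily dismissed as bad PCR.

Take the second route, because different parental calls and Mendelian segregation don't show that both lines have the B locus. Put the primers in sequence common to both subgenomes, on either side of bases that separate them, and Sanger sequence each parent. Double peaks there indicate both copies, while A-only peaks suggest that B is lost. Meanwhile, reopen the discarded markers in physical order and look for a run that fails in one parent and the same half of the progeny. Move to B-specific primers once both checks support presence.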